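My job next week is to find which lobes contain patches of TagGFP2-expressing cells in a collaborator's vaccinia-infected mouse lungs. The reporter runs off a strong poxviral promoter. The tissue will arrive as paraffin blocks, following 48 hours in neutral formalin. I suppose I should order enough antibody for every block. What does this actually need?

I should look for the green fluorescence itself first, because it can outlast this processing and spare me overnight staining. I'll dewax, rehydrate, mount with DAPI and image alongside reporter-negative lung at matching exposure.

Success varies from lab to lab, even with high expression, so I'll confirm that a known positive section beats the negative and agrees with its immunostained neighbor. A dark lobe won't prove that expression is absent. I'll order antibody for that check and for follow-up, and reserve adjacent sections to stain wherever the signal is faint, missing or ambiguous.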